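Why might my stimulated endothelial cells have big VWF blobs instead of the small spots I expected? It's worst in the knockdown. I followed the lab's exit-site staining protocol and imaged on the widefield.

My best bet is that the blobs are secreted VWF trapped where it came out. Many exit-site protocols include anti-VWF during stimulation, which crosslinks the protein and stops it dispersing or forming strings. Neighbouring sites then merge, and widefield blur makes them look larger still. Check whether yours has this step. If so, patches a few micrometres across can be normal, and stimulating for just 2 to 5 minutes should separate them better.

The knockdown difference may well be real. Those cells could be releasing more granules close together, fusing granules into one another, or expelling VWF poorly so that it stays in rounded, fused granules. They could also have larger or more clustered granules to begin with. Blob size alone won't distinguish these, so don't read it as increased secretion.

Live antibody could also create the difference, especially if your target affects actin. With phorbol ester stimulation, antibody and actin disruption together can make granules fuse into already fused ones, although neither does so much alone. Trapped cargo probably stalls membrane retrieval. Normal-looking controls given the same antibody therefore don't rule this out.

First, look at your existing slides on a confocal, or take deconvolved z-stacks with an oil objective. Set the exposure on the brightest knockdown cells and keep it fixed, because saturation inflates spots. If the blobs resolve into clusters of small spots, the problem was mainly crowding and optics.

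Next time, fix control and knockdown cells unstimulated and at 2, 5 and 10 minutes, with and without antibody during stimulation. Use methanol-free 4% formaldehyde for 10 minutes, stain surface VWF without detergent, then permeabilise and stain total VWF in another colour. Blobs that need the live antibody point to trapping, while those seen only after permeabilisation are internal. If unstimulated knockdown cells already have them, look at granule formation or cell health. Spin the antibody for 10 minutes at top speed in a microfuge beforehand to remove aggregates.

If the difference persists without live antibody, confirm it with a second siRNA and measure released VWF as a fraction of total by ELISA, using antibody-free wells. Large blobs with reduced release would favour poor expulsion, whereas showing that granules fuse into one another will take live imaging or EM, again stimulating without antibody.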